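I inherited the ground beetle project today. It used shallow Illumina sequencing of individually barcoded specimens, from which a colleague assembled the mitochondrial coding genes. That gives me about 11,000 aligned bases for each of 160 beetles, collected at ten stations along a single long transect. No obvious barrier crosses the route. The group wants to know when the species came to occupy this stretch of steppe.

Long sequences will sharpen my pairwise counts, but they are still one locus, and they won't change what Arlequin's spatial expansion model can represent. It has room for a zero class and one expansion mode. If there are two nonzero modes, τ will probably track the stronger, and the fit may pass anyway. I could mistake chance differences in peak height for different arrival times along the transect.

I therefore need overlays of observed and fitted mismatch curves for all polymorphic stations retaining at least ten beetles. Beside each τ, I'll write down what it leaves unexplained. I also need the whole transect pooled, regardless of differentiation, as any station might have lost a mode. That plot is only diagnostic. Structure can generate modes, so they must also turn up within stations.

A single recurring mode with a good fit would let me use τ and its bootstrap limits. Two recurring modes, or two clusters of estimates, would rule out a mean and send me to simulation.

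For that I'll compare one expansion against two in SPLATCHE, allowing time to modify it. The first expansion fills a grid, and roughly 50 founders start the second on a vacant grid. My initial settings will be 50 × 50 demes, capacity 50, migration 0.1 and growth 0.2, revised for beetle biology. Timing comes from the observed modes, and sample sizes from our stations.

From 1,000 replicates per scenario, I'll plot the mean and 95% envelope against our curves, then browse individual runs for similar station-to-station scatter. Nonsignificant Tajima's D or Fu's Fs won't exclude two expansions.

Each supported mode converts to years as mode × g/(2μL), using generation time g in years, aligned length L, and a coding-region rate μ per site per generation. I'll report the spread over stations and credible rates.

Matching tuned simulations by eye is weak evidence. Before calling two dates more than tentative, I want a haplotype map and nuclear markers to check for secondary contact or ancient subdivision.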